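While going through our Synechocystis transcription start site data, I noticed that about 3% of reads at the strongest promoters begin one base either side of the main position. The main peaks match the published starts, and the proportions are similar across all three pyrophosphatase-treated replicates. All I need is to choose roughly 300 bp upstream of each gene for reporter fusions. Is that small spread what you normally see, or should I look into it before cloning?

Yes, that's normal, so go ahead and clone. RNA polymerase has a little flexibility in where it starts, and about 97% of reads at one position is a sharply defined start. Your replicates and the published positions agree, and a one-base shift makes no difference to a 300 bp fragment.

A few design choices matter more:

- Count the 300 bp back from the main transcription start, since a long leader could otherwise use up much of your fragment.
- For promoter activity alone, end at or just after the start and use the same ribosome binding site in every construct. To capture regulation through the leader too, keep the whole 5′ untranslated region and fuse at the start codon or a few codons in.
- Check your data for other starts within each fragment, including divergent ones, and extend it if a known regulatory site lies just outside.
- Keep the vector or neutral integration site the same throughout, ideally with a terminator upstream to block readthrough.

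Build a promoterless control alongside the others, as it gives you the background from both the vector and the cells' own pigments if your reporter is fluorescent.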